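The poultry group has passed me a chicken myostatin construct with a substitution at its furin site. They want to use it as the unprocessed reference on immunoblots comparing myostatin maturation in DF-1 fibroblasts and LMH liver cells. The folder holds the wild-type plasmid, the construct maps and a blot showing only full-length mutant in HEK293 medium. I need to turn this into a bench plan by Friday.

The reference is only useful if it stays intact in the chicken cells, and the HEK293 blot cannot promise that. Different proteases might cut it elsewhere, leaving me to dismiss real mature protein as background. Its relative GDF15 is my warning: the R193A mutant still gives a mature-sized band in Caco-2, possibly through residues 209–212. That site is unproven, and I do not know whether myostatin does anything similar.

First, I will read through the complete precursor, including the growth factor domain, and flag arginines separated by two residues. Some of these candidates may be buried by folding.

Second, I will list the fragments each cut would give, multiplying residue count by 0.11 kDa and adding tags and glycans. I must check that my antibody can see them. A product within a couple of kilodaltons of mature myostatin could easily pass for it.

Third comes the experiment I cannot skip. DF-1 and LMH each get empty vector, wild type and mutant, with HEK293 as the line where the mutation works. A C-terminal tag will separate our protein from any endogenous myostatin.

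Fourth, I will run conditioned medium on reducing gels. Lysate may show only precursor even for wild type, which would reassure me falsely.

Fifth, I will calculate mature/(mature + precursor) for each lane and judge the mutant against wild type from the same line, because their baselines may differ. Precursor stuck in the matrix would push this fraction upward.

Sixth, if a mature band survives, I will test a convertase inhibitor and a metalloproteinase inhibitor in separate wells. To locate the cut, I can mutate the candidate site too, checking that secretion continues, or have the fragment's N-terminus identified.

Finally, I will approve the reference, and any later claim of precursor activity, only for lines with negligible mature product. Otherwise, the group needs a different construct or host.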